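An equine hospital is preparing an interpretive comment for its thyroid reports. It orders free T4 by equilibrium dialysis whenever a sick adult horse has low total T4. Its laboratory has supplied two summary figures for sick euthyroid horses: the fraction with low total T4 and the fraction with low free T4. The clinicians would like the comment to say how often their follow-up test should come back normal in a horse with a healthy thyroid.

The answer follows from which animals receive the second test.

1. Take N sick euthyroid horses. Illness lowers total T4 in a fraction t, so Nt qualify for dialysis.

2. Illness can also lower free T4. If this happens in a fraction f of the whole group, Nf horses have low free T4.

3. Assume that all Nf are among the Nt. The share of tested horses with low free T4 is then Nf/Nt = f/t.

4. Assume also that high results are rare. The share with normal results is p = 1 − f/t.

5. Compare this with the obvious answer, 1 − f. Because t is below one, that answer is too large whenever any low results occur. It credits the test with horses that would never have been sent for it. With illustrative values of t = 0.40 and f = 0.20, an overall 80% becomes 50%. With f = 0.02, 98% becomes 95%, so the gap can be large or small.

6. Check both assumptions by asking the laboratory for paired results. If these exist, count normal free T4 directly among euthyroid horses with low total T4, using one admission sample per horse, and attach an exact binomial interval. Prefer this count to the approximation.

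7. Above all, make sure that the inputs come from your laboratory's current kit and reference interval, and from similarly ill horses. In dogs, p can lie anywhere from about 0.4 to nearly 1 and can change greatly with measurement conditions. The evidence is limited and mixed, and the cause of the spread is unknown. The canine range cannot be assumed for horses, so pilot local samples if necessary.

8. Since f counts euthyroid animals, the comment must add that low free T4 during illness does not establish hypothyroidism. Recommend retesting after recovery. Acutely ill dogs are retested two to four weeks after discharge, but that timing needs verifying in horses.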